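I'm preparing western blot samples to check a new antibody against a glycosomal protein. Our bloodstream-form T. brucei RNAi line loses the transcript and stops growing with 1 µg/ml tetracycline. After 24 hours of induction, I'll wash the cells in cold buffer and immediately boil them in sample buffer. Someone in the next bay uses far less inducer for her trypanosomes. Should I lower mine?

Routine induction at 1 µg/ml has one relevant drawback: enough tetracycline may survive a wash to delay recovery. When cells must grow again, the remedy is doxycycline, titrated from around 300 pg/ml to the lowest dose giving complete arrest. Yours are boiled immediately after washing, so residual inducer has nothing to act on. Keep your current dose. Harvest an uninduced culture alongside, load equal cell equivalents, and include a loading control. A band of the expected size that fades after induction supports the antibody's specificity.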